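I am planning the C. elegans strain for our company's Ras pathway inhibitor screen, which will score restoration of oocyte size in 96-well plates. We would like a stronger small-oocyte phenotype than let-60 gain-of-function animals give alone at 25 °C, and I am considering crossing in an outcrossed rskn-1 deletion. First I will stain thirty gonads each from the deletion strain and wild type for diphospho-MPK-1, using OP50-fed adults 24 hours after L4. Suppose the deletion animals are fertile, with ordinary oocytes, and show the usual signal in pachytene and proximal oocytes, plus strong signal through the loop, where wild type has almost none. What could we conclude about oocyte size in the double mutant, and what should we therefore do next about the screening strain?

What would the staining establish? I would conclude that RSKN-1 is needed, directly or indirectly, to keep MPK-1 phosphorylation low in the loop. It is tempting to go on and say that removing this brake in a let-60 gain-of-function animal must make the oocytes smaller still.

Does the deletion's own phenotype support that? Not really, because it has strong ectopic signal and ordinary oocytes. The stain reports kinase activation, whereas the screen depends on what happens downstream.

Could the mismatch be technical? I doubt it, with matched age and food, thirty gonads per strain and the usual signal elsewhere. Outcrossing also makes a background mutation less likely.

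Could the extra activity simply be insufficient, or in the wrong place? Yes. If it falls below a threshold, activated Ras might reveal enhancement. If it is irrelevant to growth, the double might resemble let-60 alone.

But is deleting rskn-1 equivalent to turning up Ras? No, because it also removes an RSK kinase, which ERK activates to carry out part of its work. RSKN-1 could both provide negative feedback and help MPK-1 restrict oocyte growth. Its loss would then give exactly the supposed result, more diphospho-MPK-1 without small oocytes, and the double could have larger oocytes than let-60 alone. That is only a possibility, but nothing here excludes it. Fertility shows only that the MPK-1 outputs essential for reproduction survive.

Would staining the double settle it? It would not, since a brighter gonad could accompany a weaker size phenotype, leaving less for an inhibitor to restore.

So what would I do? I am confident that these results cannot tell us even the direction of the change, and I would not count on enhancement. I would make the cross as a test and measure oocyte size blind in wild type, both single mutants and the double, stage-matched at 25 °C. Keep let-60 alone as the screening strain unless the double has clearly smaller oocytes that a known MEK inhibitor still restores.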